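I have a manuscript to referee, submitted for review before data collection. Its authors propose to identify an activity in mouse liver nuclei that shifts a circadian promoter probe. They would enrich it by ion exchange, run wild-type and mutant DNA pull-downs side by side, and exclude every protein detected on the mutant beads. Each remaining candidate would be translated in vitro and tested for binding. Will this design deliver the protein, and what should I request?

Excluding everything in the control is customary, but it assumes the factor never binds mutant beads. A little can, and the authors would then risk throwing away the protein they want. They could also face so much background that nothing stands out. My main request is therefore a gel shift of the control eluate, along with a way to deplete the control of factor.

I'll describe crossing. They should bring the enriched fraction to 0.15 M KCl with 15 µg/mL poly(dI-dC) and divide it evenly. The experimental half goes over mutant beads and the control half over wild-type beads, roughly 60 µL per 6 mL, in successive 1 mL portions for an hour apiece. Each supernatant then goes onto about 33 µL of fresh beads of the opposite kind. After washes of increasing salt and elution in 1 M KCl, the wild-type eluate should be active and the mutant eluate nearly silent, since the first wild-type beads take much of the factor out of the control. The protein list may shrink too, conceivably because the first round soaks up sticky proteins.

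Next they should subtract the control and rank by spectral count. Their plan to test candidates one at a time worries me. Fly Elba needs all three subunits to bind, and a factor like that would fail every such test. I'll ask for mixtures of the top candidates, followed by oligonucleotide competition and antibody supershift of the liver complex.

Can I insist on crossing? Its usefulness for Elba hardly shows that it would outperform their design in liver. I can fairly ask for a small comparison, with bead volumes matched between rounds and all four eluates examined by gel shift and silver stain. I'll recommend revision to include that pilot, with a commitment to cross if it lowers background or control activity while sparing most wild-type activity, and otherwise to keep their single pass.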